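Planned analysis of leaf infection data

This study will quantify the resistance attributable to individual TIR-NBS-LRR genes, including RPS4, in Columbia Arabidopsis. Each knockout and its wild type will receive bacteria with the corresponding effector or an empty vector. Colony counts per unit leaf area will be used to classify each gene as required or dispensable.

These counts result from receptor and backup activity together, and slight warming can remove the backup. Partly through Columbia's own SNC1, rps4 plants can show normal AvrRps4-triggered resistance at 22°C despite having none at 24°C. We will therefore assess RPS4 at 24°C and, since findings differ across labs, pilot both temperatures for every gene. Contribution will be wild-type minus knockout protection, each calculated as empty-vector minus effector mean log10 counts. Null results will be retested slightly warmer, with wild type still resistant, before we attribute them to redundancy.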